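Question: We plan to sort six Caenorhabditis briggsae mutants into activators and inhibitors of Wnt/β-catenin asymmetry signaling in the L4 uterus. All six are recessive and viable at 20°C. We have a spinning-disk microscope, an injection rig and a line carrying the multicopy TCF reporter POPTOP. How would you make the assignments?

Best answer: The tempting tool is your reporter, but consider that it is built from binding sites for a protein whose nuclear level falls when the pathway is on. If such a sensor is limited by the supply of that protein, it may follow abundance more closely than activity, and a broken pathway can look like a busy one.

Here the protein is POP-1/TCF, which LIT-1 helps export. In the C. elegans L4 gonad, losing this activator can make POPTOP two to three times brighter. The explanation is untested and labs report mixed results, so for C. briggsae it is only a suspicion. If it holds, you could file activators as inhibitors.

Don't assign genes by reporter direction alone. First reduce lit-1 function in your species, divide background-subtracted uterine intensity by that of matched controls, and see which way it moves. Then image nuclear POP-1 in each mutant's uterus and score a fate, such as seam cell number against your own wild type. A bright mutant with excess nuclear POP-1 and fewer seam cells may have lost an activator. Leave any mutant without such corroboration unclassified.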